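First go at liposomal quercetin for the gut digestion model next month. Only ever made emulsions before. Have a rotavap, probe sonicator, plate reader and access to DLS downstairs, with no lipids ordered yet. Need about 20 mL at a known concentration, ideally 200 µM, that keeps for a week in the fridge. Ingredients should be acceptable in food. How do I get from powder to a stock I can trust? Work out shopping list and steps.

I'd make lecithin liposomes by film hydration and sonication, then measure the quercetin they retain. Order food-grade soy or sunflower phosphatidylcholine (at least 70% PC), quercetin (at least 95%), undenatured absolute ethanol, phosphate salts, 0.45 µm hydrophilic PTFE filters and amber vials. Choose non-hydrogenated PC, since tightly packed saturated chains may hold less quercetin. You can skip cholesterol.

To make 25 mL, dissolve 250 mg of lipid in about 10 mL of warm ethanol. Add 1.8 mL of 1 mg/mL anhydrous quercetin in ethanol, or 2 mL if it's the dihydrate. This gives about 240 µM, allowing for losses. Evaporate in a 250 mL flask at 40 °C, then hold under full vacuum for one to two hours. Hydrate with 25 mL of 10 mM phosphate at pH 6 to 6.5, since quercetin degrades faster at higher pH, and swirl for 30 minutes at 40 °C. Make a quercetin-free batch alongside.

Sonicate on ice at about 30% amplitude, five seconds on and five off, for five to ten minutes of on time. Spin at 10,000 g for ten minutes to remove crystals and probe debris, then filter. Aim for 80 to 150 nm and a PDI below about 0.3 by DLS, sonicating longer if needed.

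For concentration, dilute a sample tenfold in ethanol to dissolve the liposomes and read promptly near 373 nm. Use 0 to 40 µM standards containing the same amounts of ethanol and blank liposomes, then dilute your stock to 200 µM. Quercetin is so poorly water soluble that nearly all of this will be lipid associated. If recovery is below about 85%, try half as much lipid again.

Store at 4 °C in nearly full vials, without freezing. Run a practice batch, repeating the spin, assay and DLS on days 0, 3 and 7, and accept under 10% loss with little size change. If it fails, freeze dry films and hydrate them as needed. Put the blank liposomes through the digestion too, because bile and digested lipid interfere with absorbance.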